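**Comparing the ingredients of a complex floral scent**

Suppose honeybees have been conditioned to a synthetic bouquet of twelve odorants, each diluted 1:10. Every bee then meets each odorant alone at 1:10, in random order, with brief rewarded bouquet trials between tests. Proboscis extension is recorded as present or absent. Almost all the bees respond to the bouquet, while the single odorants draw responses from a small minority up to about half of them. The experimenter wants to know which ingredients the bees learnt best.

These scores can be compared as they stand. A yes/no measure hides unequal learning when the test odours are strong enough that even poorly learnt components elicit a response about as often as the blend. In that event, all components need testing at a common dilution about tenfold below the weakest training concentration. Here, even the most effective odorant falls far short of the bouquet. No ceiling is compressing the differences, and further dilution is unnecessary.

Arrange the data with one row per bee and one column per stimulus. Retain bees that kept responding to the bouquet, and state how many were excluded. Apply Cochran's Q to ask whether response rates differ. Then compare each odorant with the bouquet using McNemar's test, at a threshold of 0.05/12, or about 0.0042.

Report the proportion responding to every odorant and order them accordingly, treating close neighbours as unresolved. A nonsignificant difference does not demonstrate equal learning. The order describes this bouquet only, since an odorant may fare differently in another mixture.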